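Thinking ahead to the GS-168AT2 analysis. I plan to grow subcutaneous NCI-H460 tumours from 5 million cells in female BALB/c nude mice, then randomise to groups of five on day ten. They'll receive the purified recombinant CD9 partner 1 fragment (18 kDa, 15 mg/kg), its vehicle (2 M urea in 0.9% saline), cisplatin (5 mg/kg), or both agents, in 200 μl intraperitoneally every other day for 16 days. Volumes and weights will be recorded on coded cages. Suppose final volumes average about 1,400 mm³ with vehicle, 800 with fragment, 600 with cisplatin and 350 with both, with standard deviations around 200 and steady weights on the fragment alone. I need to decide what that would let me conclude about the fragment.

The central comparison is fragment against vehicle: 800 versus 1,400 mm³, a reduction of about 43%. With five mice per group and standard deviations of 200, the difference of 600 mm³ has a standard error near 126 and a 95% interval of roughly 300–900 mm³.

One possible concern is that the injections slow growth by making the animals unwell. Each delivers about 24 mg of urea in a hypertonic solution, but the controls receive the same. General illness sufficient to nearly halve tumour volume should also reduce body weight, which stays steady on the fragment.

Another is endotoxin, if the protein was made in bacteria, since nude mice retain innate immunity. Each dose contains roughly 300 μg of protein, so a purified preparation carrying around 1 EU/μg would deliver roughly 30 ng. Substantial tumour inhibition would probably need microgram doses, and repeated exposure induces tolerance. Checking the lot's endotoxin value is sensible, but contamination is an unlikely explanation.

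The cisplatin schedule matters more. About eight doses total 40 mg/kg, enough to make marked weight loss, kidney injury and early withdrawals likely. It merits review before starting, and those two arms must be read alongside their own weights and survival. It does not affect the comparison of fragment with vehicle.

The supposed results would support the conclusion that the fragment preparation slows NCI-H460 xenograft growth, by about 40% in final volume, without gross toxicity at this dose. The combination fits independent action: 0.57 × 0.43 × 1,400 predicts about 340 mm³, almost exactly the 350 observed, so there is no evidence of synergy. Its 250 mm³ advantage over cisplatin alone is about two standard errors, which is suggestive at this group size. Whether the fragment acts through CD9, blood vessels or the tumour cells themselves would need separate experiments.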